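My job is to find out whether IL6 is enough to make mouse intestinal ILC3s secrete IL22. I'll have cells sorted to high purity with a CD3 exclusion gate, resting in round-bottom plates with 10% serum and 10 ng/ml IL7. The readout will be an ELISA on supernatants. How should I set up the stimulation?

Stray T cells would be the usual worry, but the sort takes care of those.

What makes me pause is that I'm asking about one signal in cells that live on another. If a background signal amplifies the one I add, the extra output appears only where both are present. My baseline would look clean, and subtracting it would correct almost nothing.

Here the background is IL7. In one mouse T cell line, it induces little IL22 alone but synergizes with a weak dose of IL6. I don't know that ILC3s do the same, but if so, I could call IL6 sufficient when it needs help.

So holding IL7 constant won't do. I'll wash thoroughly, prepare stimuli in IL7-free medium, and cross IL6 at 0, 1, 10 and 50 ng/ml with IL7 at 0 and 10 ng/ml. Both arms get 10 ng/ml IL23 in separate positive control wells. At 24 hours I'll compare each arm's rise over its own baseline, treating an early lack of synergy as provisional. Since dying IL7-free cells could mimic synergy, I'll count every well and repeat the comparison per viable cell.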